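Yeast extract sucrose agar is a feast for a mold. On it, a mutant missing the regulator LaeA goes on making several compounds that it cannot make on plainer food, possibly by switching them on another way.

Now take human cells depleted of SEC23A, which helps ship proteins to the surface. With little to ship, they seem almost fine, probably because a relative covers for it. With a lot, they lag. Both times, easy living disguises something important.

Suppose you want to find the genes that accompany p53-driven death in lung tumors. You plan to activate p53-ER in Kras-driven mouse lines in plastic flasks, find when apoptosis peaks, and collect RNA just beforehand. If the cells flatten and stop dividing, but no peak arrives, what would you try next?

Notice that you would have searched at many times but in just one artificial environment. A process that needs other surroundings will be missing at all of them. Your flask may be that generous agar, and you could abandon perfectly good lines.

Don't copy the mold's remedy and starve them, because we don't know that the mechanism is shared. What we know is that these cells can die from p53 restoration in Matrigel, as in mice, while only arresting on plastic. Not all labs agree, so check. Grow colonies in gel for 48 hours, then restore p53 there and in monolayers. At 72 hours, look for dead cells and cleaved caspase-3 above vehicle, and collect RNA from the format that shows them.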